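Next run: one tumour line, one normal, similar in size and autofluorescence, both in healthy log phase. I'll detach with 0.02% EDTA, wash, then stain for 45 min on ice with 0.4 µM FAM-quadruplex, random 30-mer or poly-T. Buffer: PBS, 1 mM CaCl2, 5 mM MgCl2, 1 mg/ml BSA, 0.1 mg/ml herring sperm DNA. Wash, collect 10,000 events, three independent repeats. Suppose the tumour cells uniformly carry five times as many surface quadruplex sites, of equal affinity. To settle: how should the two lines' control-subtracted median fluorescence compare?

With equal affinity and the same free probe concentration, your two lines will have the same fractional occupancy, so specific binding should scale with site number even below saturation. Probe depletion could compress the difference, but an illustrative 100 µl at 0.4 µM contains roughly 24 trillion molecules. Even a million cells with a million sites each would remove only about 4%.

Dead cells can take up labelled DNA and become very bright. They would have to make up a substantial share of your events to move the median much, however, and healthy cultures detached with EDTA should give only a small tail. A viability gate will remove it, while staining on ice suppresses uptake by live cells.

The control oligos may not match the quadruplex's nonspecific sticking exactly, but BSA and carrier DNA should keep that residual small. It would matter mainly if specific staining of the normal line barely exceeded background, which nothing here suggests.

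You should expect the tumour line's control-subtracted median to be about five times the normal line's, subtracting each line's own control on a linear scale at identical settings. The raw ratio will be smaller because both values include background.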